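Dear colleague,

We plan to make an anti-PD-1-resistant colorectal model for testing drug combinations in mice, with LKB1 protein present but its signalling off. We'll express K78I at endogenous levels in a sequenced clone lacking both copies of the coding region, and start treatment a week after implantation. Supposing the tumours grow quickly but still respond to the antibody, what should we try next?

Dear colleague,

Most people would suspect surviving wild-type cells, but your sequenced deletion clone sets that aside.

I'd look at the assumption that one intervention shuts a pathway completely. Partial blocks often leave enough signal for undemanding responses. The inhibitor LDN-193189, for instance, stops SMAD1/5 signalling from one growth factor but only reduces it from another, possibly because a neighbouring receptor helps, so the branch can seem less important than it is.

Here, leftover signalling could keep your tumours sensitive, and you might abandon the model believing that kinase activity is irrelevant.

K78I reportedly has about 10% activity. It fails to restrain growth but restores anti-PD-1 sensitivity and near-normal transcription, probably because these require less. Try D194A next, at the same protein level, beside empty vector and wild type. Confirm baseline phospho-SIK with an assay sensitive below 10% of normal. D194A resembles the knockout transcriptionally and should be resistant if this explanation holds, but test that before starting the combinations.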